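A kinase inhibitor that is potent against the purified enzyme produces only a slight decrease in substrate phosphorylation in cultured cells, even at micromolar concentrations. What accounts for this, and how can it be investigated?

The likeliest explanation is competition with ATP. Enzyme assays often use micromolar ATP, whereas cells contain 1 to 5 mM. For a competitive inhibitor, IC50 = Ki(1 + [ATP]/Km), so potency can fall a hundredfold or more. Repeat the enzyme assay at 1 to 2 mM ATP, ideally with full-length, activated kinase. A large shift means you need a tighter binder or an allosteric or covalent inhibitor.

If potency holds, consider these causes:

- Too little free compound reaches the kinase because of serum binding, poor permeability, efflux or instability. Try a short treatment in low serum, and measure compound in cells and medium by LC-MS.
- Another kinase phosphorylates the same site. Check whether depleting your target lowers the signal, and use a more specific substrate or autophosphorylation site if it doesn't.
- The phosphate turns over slowly, or feedback restores it. Sample from 15 minutes to 24 hours, and try pretreating for an hour before stimulating the pathway.

The most discriminating cellular experiment is a target engagement assay, such as NanoBRET or a cellular thermal shift, alongside a phosphorylation dose response. Poor engagement points to ATP competition or exposure, while good engagement points to the pathway or readout. If neither assay is available, compare an unrelated inhibitor known to work in cells. Avoid pushing much above 10 µM, where off-target effects cloud interpretation.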